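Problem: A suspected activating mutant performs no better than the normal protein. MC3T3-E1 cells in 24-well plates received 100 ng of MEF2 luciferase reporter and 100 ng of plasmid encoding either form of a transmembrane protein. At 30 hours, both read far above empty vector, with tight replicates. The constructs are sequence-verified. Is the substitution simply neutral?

Possible cause: Both proteins may have driven the response to its ceiling. Given enough time and plasmid, the weaker one catches up, which can conceal a difference of roughly threefold. Tight replicates do not exclude this.

First remedy: Keep the same DNA amounts and harvest about 9 hours after adding the transfection mix. Do not extend the incubation merely because the protein must reach the membrane and signal through intermediates.

Second remedy: If you have spare cells, test about 6, 12, 25, 50 and 100 ng of effector at 24 hours. Hold the reporter constant and make up the missing DNA with empty vector. A single halving may leave you on the plateau.

Interpretation: Divide each signal by its time-matched empty-vector signal, then divide mutant induction by wild-type induction for each condition separately. Trust conditions where both exceed background and can still rise, and confirm equal protein there by immunoblot.

If early signals are faint: Harvest somewhat later. Support for 9 hours is limited, and the useful interval depends on the cells and reporter.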